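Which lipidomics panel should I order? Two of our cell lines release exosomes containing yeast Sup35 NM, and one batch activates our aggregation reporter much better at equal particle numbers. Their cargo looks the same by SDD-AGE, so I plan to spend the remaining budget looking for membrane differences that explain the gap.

Cross-link the intact exosomes before ordering anything, because SDD-AGE can hide substantial differences in small oligomers. Match NM amounts in detergent-free PBS, apply 0.005% glutaraldehyde for 15 minutes at 37°C, quench with Tris, and immunoblot after SDS-PAGE. Give exosomes and lysate from cells with only soluble NM the same treatment. Those exosomes may smear while the lysate stays monomeric, so a smear is insufficient evidence of aggregation. If oligomer proportions differ across repeat harvests, cargo size remains a candidate explanation, although an unproven one, and your project should cover it alongside lipids.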